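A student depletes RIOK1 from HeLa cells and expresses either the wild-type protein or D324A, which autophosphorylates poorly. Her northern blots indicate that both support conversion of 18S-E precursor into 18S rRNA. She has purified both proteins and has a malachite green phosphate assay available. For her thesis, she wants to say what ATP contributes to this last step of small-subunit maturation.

Such blots arise from one RNA cut per particle, whereas a strong phosphate signal usually requires each enzyme to cycle repeatedly.

**Question 1. Does the rescue make catalysis dispensable?**

No. D324A could split one ATP, permit the cut and retain the products. On matured 40S subunits it appears to hold ADP and a phospho-aspartate, although this rests on structural density and gives no rate. She can say only that repeated turnover appears unnecessary.

**Question 2. Would malachite green settle the matter?**

It could miss a single turnover because it detects only free phosphate. She should incubate particle-bound mutant with alpha-labelled ATP, denature the whole sample and separate ADP from ATP, using particles without RIOK1 as background.

**Question 3. How can she test whether binding suffices?**

She should isolate uncleaved particles from RPS26-depleted cells and compare buffer, 1 mM ATP and 1 mM AMP-PNP for an hour, testing both proteins with and without added RPS26. If AMP-PNP raises 18S/(18S + 18S-E) above buffer, binding probably suffices. Failure is ambiguous because the analogue may imitate ATP poorly.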